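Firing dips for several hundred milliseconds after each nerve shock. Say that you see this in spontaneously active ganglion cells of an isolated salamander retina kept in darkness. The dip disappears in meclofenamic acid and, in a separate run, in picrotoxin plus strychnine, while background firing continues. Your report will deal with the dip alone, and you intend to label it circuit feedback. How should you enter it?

Keep the label. Attribution becomes a problem when the earlier, brief excitation is also credited to coupling, since that phase usually withstands the blockers. Your claim covers only the slow suppression, and its loss under each treatment shows that it needs both gap junctions and inhibitory transmission. No further control is called for. Express the firing rate during the dip relative to the 320 ms before the shock, show each drug condition beside its control, and report the dip as circuit feedback evoked by nerve stimulation.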